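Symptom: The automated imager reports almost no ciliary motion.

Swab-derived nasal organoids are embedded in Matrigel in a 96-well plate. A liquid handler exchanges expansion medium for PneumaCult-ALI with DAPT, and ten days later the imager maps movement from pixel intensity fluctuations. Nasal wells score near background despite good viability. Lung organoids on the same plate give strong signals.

Inspect the raw images for cavities. Nasal organoids usually stay solid, probably crowding out inward-facing cilia, whereas lung organoids are hollow. For the next plate, program four days of Advanced DMEM/F-12 after expansion, adding only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks and refreshing midway. Once lumens have enlarged, dispense complete PneumaCult-ALI with 10 µM DAPT every other day. Image 6–10 days after that switch, counting motionless organoids in the denominator. This fix has worked inconsistently across laboratories, so verify it against one column on the old program.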